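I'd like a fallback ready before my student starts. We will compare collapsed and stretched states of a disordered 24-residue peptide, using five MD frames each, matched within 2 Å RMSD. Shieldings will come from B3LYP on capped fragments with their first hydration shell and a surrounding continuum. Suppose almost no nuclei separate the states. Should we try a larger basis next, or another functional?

A failure to separate has two possible sources, a small gap or a wide spread, and your design invites the second. It takes a few still pictures of something that the real measurement sees only as an average. Each picture contributes its own chance displacement, and computing that displacement more exactly won't shrink it.

In your frames, the hydration shell is what gets caught in mid-motion. It can scatter shifts, particularly for protons and side chains, enough to conceal most real reporters. Changing functional or basis tends to do little for discrimination.

I would have your student rerun the same frames in continuum only. Relax with PM7 while the shell is held fixed, strip the waters, and use COSMO with ε = 78.4. Amide protons will come out too low, but that largely cancels between states, except perhaps where an amide trades water for an internal hydrogen bond. Other groups have had mixed results, so confirm that the within-state deviations actually fall. Search all nuclei regardless of atom type, and favour those also flagged by SPARTA+ or UCBShift-X, which can match or beat DFT at this task.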